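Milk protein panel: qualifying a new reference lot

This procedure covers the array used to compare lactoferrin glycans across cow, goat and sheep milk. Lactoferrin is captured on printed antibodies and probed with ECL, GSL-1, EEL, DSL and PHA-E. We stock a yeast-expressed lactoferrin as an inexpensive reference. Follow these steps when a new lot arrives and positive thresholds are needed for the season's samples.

1. Test the lot against buffer-only spots with every lectin. High-mannose yeast protein can bind ECL, GSL-1 and EEL, even outshining galactosylated protein with the first two, and would then hide true positives. Evidence is sparse and mixed across labs, so your own measurement decides.

2. Accept the lot as a negative only for lectins it fails to bind. It may suit DSL and PHA-E while failing elsewhere.

3. Match capture with an antibody probe and run dilutions, because concentration can change rankings.

4. Prepare negatives from milk lactoferrin itself, so that the protein is matched. Use β1-4-galactosidase for ECL, α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, or PNGase F for N-linked ligands. Include mock digests, verify removal and recheck capture.

5. Set each threshold at the mean plus three standard deviations of replicate digested wells, investigating bright controls first. Positives must exceed it and fall on digestion.

6. Probe all samples with microvirin, since high-mannose glycans make ECL, GSL-1 and EEL readings ambiguous. Report galactose only with galactosidase sensitivity or mass spectrometry, because PNGase F removes mannose-rich glycans too.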